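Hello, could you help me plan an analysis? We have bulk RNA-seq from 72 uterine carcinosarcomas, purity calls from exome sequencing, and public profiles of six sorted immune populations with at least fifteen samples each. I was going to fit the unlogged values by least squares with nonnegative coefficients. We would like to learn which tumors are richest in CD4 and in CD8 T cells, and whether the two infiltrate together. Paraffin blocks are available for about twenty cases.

Tumors can express a handful of immune signature genes far above anything in sorted cells. Because a tenfold residual costs a hundredfold, your fit will chase those genes, crediting shared T cell signal to whichever subset matches them better. CD4 and CD8 can then seem to exclude each other. I would proceed as follows.

1. Choose signature genes whose correlation with purity is -0.2 or lower, with P ≤ 0.05.
2. Correct batch effects jointly across tumors and sorted cells. Build median references, keeping just one of any populations correlated at 0.9 or more.
3. Discard the top 1% of signature genes from each reference, applying the combined list throughout.
4. In each tumor, find the f_c ≥ 0 that minimize Σ_g (Y_g − Σ_c f_c X_gc)², with Y the tumor values, X the references, g the genes and c the populations.
5. Calculate Pearson r between the CD4 and CD8 coefficients. If it exceeds -0.3, keep the fit.
6. Otherwise, hold off on interpreting or merging them. Identify the most expressed remaining signature gene in each of your 72 tumors, remove the union from every tumor and the reference, and refit. This step matters most, because step 3 cannot see what is extreme in your tumors.
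7. Repeat until r exceeds -0.3, and carry those estimates forward. Confirm that few genes were lost and that distinguishing markers survive. If they do not, or r stays low, fall back on combined T cells.

Publish the removed genes with the first and last correlations. The last is selected by the procedure, so it cannot tell you whether the subsets infiltrate together. Stain your blocks for that, and retain an inverse relationship if staining confirms it. Staining also tests the estimates, which matters because this heuristic has not been shown to improve agreement with measured counts. Finally, compare each score only across these tumors, and do not read their quotient as a cell ratio.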